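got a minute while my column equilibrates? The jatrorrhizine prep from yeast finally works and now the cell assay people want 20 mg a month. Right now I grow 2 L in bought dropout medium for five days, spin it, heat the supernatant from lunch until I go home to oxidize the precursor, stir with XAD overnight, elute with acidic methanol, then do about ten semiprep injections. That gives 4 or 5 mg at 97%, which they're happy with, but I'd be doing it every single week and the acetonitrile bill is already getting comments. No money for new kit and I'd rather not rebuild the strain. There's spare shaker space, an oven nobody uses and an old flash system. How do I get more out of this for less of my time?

I'd run one batch a month, try heating it longer, and replace the semiprep with reversed-phase flash. At your current yield, 10 L gives 20 to 25 mg from one workup.

1. Move the oxidation to the oven, in loosely covered bottles at your usual temperature. An afternoon may be too short even if the precursor has gone, since it probably forms intermediates that yield product slowly. Berberine and palmatine can take about 36 hours at 98 °C, but jatrorrhizine is phenolic and may tolerate heat less well. Assay product in one full bottle at 0, 4, 12, 24, 36 and 48 hours, correcting for evaporation, and use the time when it levels off. Do this first, as you may need far less culture.
2. Fill the spare shaker space as needed, keeping the same flask size and fill so aeration doesn't change. Homemade dropout medium cuts the cost, but compare one flask first.
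3. Scale up the XAD proportionally and put it in mesh bags for easy handling. Wash with water before eluting, and assay the spent broth and a second elution for losses.
4. Evaporate the eluate and load it in weak solvent onto a reusable C18 cartridge of about 30 g, your one extra consumable. Try 10 to 60% methanol in water with 0.1% formic acid over 20 column volumes.

Trial the flash on half of your next batch. If it misses 97%, polish only the mixed fractions by semiprep, which should take far fewer injections. Keep the final salt form the same, and have the assay group compare old and new lots once.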